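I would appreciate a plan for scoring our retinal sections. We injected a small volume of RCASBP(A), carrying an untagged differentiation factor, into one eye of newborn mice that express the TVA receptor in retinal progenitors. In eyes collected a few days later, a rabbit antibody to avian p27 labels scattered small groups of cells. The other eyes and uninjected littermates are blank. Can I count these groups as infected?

Discarding those groups as endogenous Gag would be a hasty mistake that costs you real infected cells. That concern arises in chickens, where inherited subgroup E proviruses can make p19 and p27 in clone-like patches. Expression varies between embryos, so negative controls cannot clear an injected chick, and infection must be mapped by the vector's envelope subgroup.

Your tissue is mouse. Mice have endogenous retroviruses of their own, but they lack these avian loci, so you can score p27 as usual.

1. Stain a regularly spaced series from each eye, with uninjected and secondary-only sections in the same run.
2. Set the exposure and threshold against those controls and keep them fixed.
3. Count labelled cells with a visible nucleus, recording their layer and grouping.
4. Check expression of the differentiation factor separately.

Gag expression from RCAS can be weak in mammalian cells, so treat your count as a minimum. You do not need envelope antiserum to accept the positive cells.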